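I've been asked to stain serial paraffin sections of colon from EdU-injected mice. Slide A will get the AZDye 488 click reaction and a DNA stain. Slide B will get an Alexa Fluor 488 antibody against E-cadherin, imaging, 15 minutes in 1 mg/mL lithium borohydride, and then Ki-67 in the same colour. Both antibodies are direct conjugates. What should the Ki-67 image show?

I'm reusing a channel on the strength of a chemical erasure, and some signals outlive treatments that destroy others. With EdU about, that matters: once clicked with AZDye 488, it survives repeated borohydride and makes labelled nuclei look positive for any later green marker.

But that requires clicked dye on the section being restained. Only slide A meets the azide. Slide B has EdU in its DNA, but unclicked EdU gives no green fluorescence. Its only earlier green label is Alexa Fluor 488 on an antibody, which bleaches well.

So I expect real Ki-67 staining, in nuclei concentrated towards the bottoms of the crypts, with no contribution from EdU. I'll run slide B as written and score its green nuclei as Ki-67-positive.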